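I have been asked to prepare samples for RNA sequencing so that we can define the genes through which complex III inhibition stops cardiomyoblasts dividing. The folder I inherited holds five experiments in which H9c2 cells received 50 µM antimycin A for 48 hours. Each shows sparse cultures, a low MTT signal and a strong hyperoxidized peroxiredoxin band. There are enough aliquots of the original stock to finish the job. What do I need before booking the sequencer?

The gene list will only mean what we want if complex III causes the arrest, and five experiments from one stock cannot tell me that. Antimycin is a fermentation mixture. At this dose, one lot can arrest H9c2 cells while others leave them dividing, with much the same peroxiredoxin band. Saturating the target does not exclude additional activities, so I could end up sequencing the effects of our particular vial.

My first job is therefore to get about three distinct lots from at least two suppliers. I will record their numbers, reserve our old material, and run them all beside vehicle in every independent experiment. I need a dose range, with oxygen consumption measured early and late to show that respiration stays blocked. The new lots may grow almost like controls, so I must seed sparsely. Serum can alter sensitivity, so I will use one batch throughout and then confirm in a second.

I will count nuclei, calculate doublings as log2(final count/initial count), and report each lot's difference from vehicle separately. EdU will show DNA synthesis, and Annexin V/7-AAD will pick up mild death. MTT could hide modest cell loss because antimycin enlarges these cells.

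I will also compare ATF4, CHOP and HO-1 on a single blot. Much stronger induction by one lot would be a warning, although there is no validated cutoff.

If all lots arrest the cells at doses that block respiration, ideally with myxothiazol agreeing, I can book the sequencing. If any lot blocks respiration throughout while the cells keep dividing, inhibition alone is insufficient under our conditions, and the project needs a different question. The evidence on how often lots disagree is thin, and the reason is unknown, so I will let this pilot decide.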